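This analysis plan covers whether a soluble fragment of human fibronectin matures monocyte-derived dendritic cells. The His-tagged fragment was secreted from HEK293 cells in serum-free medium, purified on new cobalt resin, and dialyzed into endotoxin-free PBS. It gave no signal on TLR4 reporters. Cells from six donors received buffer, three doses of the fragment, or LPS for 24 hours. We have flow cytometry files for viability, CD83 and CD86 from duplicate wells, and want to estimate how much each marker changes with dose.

The preparation will be analyzed as purified. Extra cleanup matters when protein for innate immune cells comes from E. coli, including lipid IVA strains sold as endotoxin-free. Such protein can pass a TLR4 test while carrying other bacterial stimulants, and it needs polymyxin B resin followed by a check on CD14-rich monocytic reporters. Our fragment came from HEK293 cells, so there was no bacterial host to supply those contaminants. The usual comparison with buffer is appropriate.

1. We will apply compensation and gate on single, viable dendritic cells, using the same strategy throughout and keeping treatment labels hidden.
2. We will confirm that LPS raised both markers above buffer for each donor. Donors who fail this control will be excluded and reported.
3. We will tabulate viability by dose and flag any condition with substantial cell death, because dying cells can alter both staining and maturation.
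4. We will extract median fluorescence for CD86 and the percentage of cells positive for CD83. Duplicate wells will be averaged, since the donor is the independent unit.
5. Within each donor, we will calculate the log ratio of fragment to buffer for CD86 and the difference in percentage points for CD83.
6. The primary analysis will compare the highest dose with buffer by paired tests on those scales, with Holm correction for the two markers. We will report mean effects and 95% confidence intervals.
7. We will plot every donor across all doses to show whether the response is graded and consistent.

A consistent, dose-dependent rise in both markers with preserved viability will be read as evidence that the fragment induces a mature surface phenotype. If there is no clear rise, we will report how large an effect the confidence intervals still allow.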